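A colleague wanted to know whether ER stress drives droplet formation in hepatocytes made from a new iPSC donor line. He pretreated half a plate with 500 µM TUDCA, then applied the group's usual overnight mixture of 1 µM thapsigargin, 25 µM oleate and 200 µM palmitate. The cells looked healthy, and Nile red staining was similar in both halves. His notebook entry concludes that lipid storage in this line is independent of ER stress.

Adding TUDCA to the strongest mixture is customary, but so much palmitate can erase visible rescue even in healthy-looking cells. His conclusion is premature. He should repeat at 0, 50, 100 and 200 µM palmitate with oleate unchanged, measuring lipid per cell for fatty acids alone (F), plus thapsigargin (S), and plus both drugs (R). At each load, (S − F)/S shows thapsigargin's contribution. He should assess rescue, (S − R)/(S − F), at the lowest load that clearly separates S from F in this line, probably 0 or 50 µM.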